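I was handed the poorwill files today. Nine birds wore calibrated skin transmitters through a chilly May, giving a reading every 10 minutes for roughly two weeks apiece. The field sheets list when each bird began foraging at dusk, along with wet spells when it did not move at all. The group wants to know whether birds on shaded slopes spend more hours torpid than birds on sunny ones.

I need a warm reference for each bird first. The dusk reading is tempting, but I cannot assume that skin reads warm just because a bird is about to fly. The mode could land within torpor after those wet spells. Either would lower my cutoff and remove the most torpor from the coldest birds, perhaps masking a slope effect.

I will pool each bird's valid readings, take the 80th percentile and subtract 3°C. Two or more consecutive readings below that will make a bout, and I will sum the minutes daily, omitting days with over an hour missing.

The essential step is seeing whether each percentile sits in the warm part of its plotted trace. That takes more than about a fifth of the readings being warm. Where it does not, my durations are only lower bounds.

This rule comes from bats and is not physiologically validated even there. I will therefore try a higher percentile and other margins, rerun without doubtful birds, and see whether daily minima tell the same story about slopes.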